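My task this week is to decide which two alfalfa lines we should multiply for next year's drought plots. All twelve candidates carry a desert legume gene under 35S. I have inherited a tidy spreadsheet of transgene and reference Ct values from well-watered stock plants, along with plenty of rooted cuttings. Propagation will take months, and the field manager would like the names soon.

Each Ct in that spreadsheet reflects a balance between RNA production and decay in a watered leaf. Drought can shift either process, even with 35S. I could spend months multiplying plants whose transcript fades just when it is needed, then wrongly blame the gene.

So I need expression under water shortage before naming anything. I'll split every line and wild type between watered and droughted pots, matching the planned severity, stage and timing as closely as I can. I'll collect three independent pools per group and confirm that my references hold steady.

For each pool, ΔCt is the transgene Ct minus the mean reference Ct. The two lines with the lowest average ΔCt under drought get propagated. I'll also report the fraction retained, 2^−(droughted ΔCt − watered ΔCt), judging any loss against replicate scatter.

One line dropping would suggest its insertion site, whereas several would make me question the construct before booking plots. The evidence behind this worry is limited to one gene under salt, so my lines may be fine. These pots will tell me.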